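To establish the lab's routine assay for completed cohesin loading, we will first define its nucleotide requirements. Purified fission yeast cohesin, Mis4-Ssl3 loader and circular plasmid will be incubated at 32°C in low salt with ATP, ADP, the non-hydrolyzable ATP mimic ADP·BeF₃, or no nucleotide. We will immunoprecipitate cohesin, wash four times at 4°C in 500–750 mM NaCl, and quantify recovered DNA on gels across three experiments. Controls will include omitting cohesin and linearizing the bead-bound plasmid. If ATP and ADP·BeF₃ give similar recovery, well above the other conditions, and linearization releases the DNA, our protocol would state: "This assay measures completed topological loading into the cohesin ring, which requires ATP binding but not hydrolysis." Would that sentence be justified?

I need to work out what a plasmid must have done to reach my gel. It could stick to the beads, but omitting cohesin tests that. It could bind the protein surface electrostatically, but four high-salt washes should remove most of that material, and low recovery with ADP or no nucleotide would support this. Release on linearization would then suggest that the DNA was enclosed and escaped through a free end.

But enclosed by what? ATP binding brings the SMC heads together, and Mis4 clamps DNA on top of them. That creates a protein channel around the DNA before the loading cycle has finished. With ATP, hydrolysis lets this intermediate resolve. With ADP·BeF₃, the heads can remain engaged, so the plasmid could simply stay in the clamp.

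Would my washes remove it? Salt weakens electrostatic contacts, but need not open a channel held shut by a trapped nucleotide mimic, especially at 4°C. Nothing here shows that the mimic or loader leaves. A circle could remain threaded through the clamp, while a linearized plasmid could slide out once salt loosened the grip. Both controls would then look just as they do for completed loading.

Similar recovery doesn't settle it either, because the gel counts DNA molecules regardless of which compartment held them. ATP could yield loaded rings and ADP·BeF₃ an equal amount of arrested intermediate, reproducibly across all three experiments. Hydrolysis might truly be dispensable for entry, but these results would look the same if it were essential for completion.

So the sentence would not be justified. I would use ATP for the routine assay and write: "This assay measures salt-resistant, linearization-sensitive DNA capture by cohesin, supported by ATP or ADP·BeF₃. It does not distinguish completed loading from a clamped intermediate, or establish whether completion requires hydrolysis."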